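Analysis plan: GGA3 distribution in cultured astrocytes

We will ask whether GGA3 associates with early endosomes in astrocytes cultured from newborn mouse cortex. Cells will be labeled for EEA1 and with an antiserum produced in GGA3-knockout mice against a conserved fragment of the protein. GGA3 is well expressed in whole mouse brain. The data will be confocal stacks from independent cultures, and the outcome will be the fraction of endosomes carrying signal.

An antiserum's signal can include proteins related to its target, even ones the immunized host expresses. Serum of this type binds GGA1 on denaturing blots. Its behavior in fixed cells is unsettled, and EEA1 overlap cannot identify the protein bound, so three checks will precede scoring.

First, we will blot our astrocytes beside brain for all three GGAs, using 25 µg of lysate and 2–8 ng of purified standards, adjusted to bracket the signals. Whole brain cannot stand in for these cultures, and if GGA3 is scarce, a paralog could dominate the images.

Second, we will assign bands in brain. The GGA3 band must vanish in its knockout. A persisting band will be called GGA1 if it weakens in GGA1 heterozygotes and vanishes in GGA1 knockouts.

Third, and decisively, we will stain wild-type and GGA3-null astrocytes identically, whatever the blots show, and verify equal paralog levels by blotting.

Endosomal signal will be scored as GGA3 only if it disappears in those null cells. Otherwise, we will report endosomal labeling by the serum and list the expressed paralogs as possible sources.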